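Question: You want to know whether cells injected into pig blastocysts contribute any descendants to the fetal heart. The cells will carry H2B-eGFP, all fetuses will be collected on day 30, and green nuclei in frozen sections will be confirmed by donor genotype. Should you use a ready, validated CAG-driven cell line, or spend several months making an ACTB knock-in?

Model answer: Strong expression of a tagged structural protein can cause harm long after cells pass inspection. In pigs, CAG-H2B-eGFP can lead to severe neurodegeneration three to five months after birth, probably through excess dose. Animals meant to grow up and breed should therefore carry the heterozygous ACTB 3′ untranslated region IRES knock-in, which is half as bright.

For that disease to spoil an experiment, though, the animals must live long enough to develop it. These are all collected on day 30 of a roughly 114-day gestation, and an illness due months later cannot change whether donor nuclei are in the heart that day. Use the ready CAG line.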